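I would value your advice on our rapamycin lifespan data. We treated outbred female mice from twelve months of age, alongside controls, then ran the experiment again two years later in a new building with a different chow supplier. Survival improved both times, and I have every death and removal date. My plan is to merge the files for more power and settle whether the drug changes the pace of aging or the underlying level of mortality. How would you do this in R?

Keep the files apart, because agreement between them is your most valuable evidence. Cohorts can share a hazard ratio yet disagree sharply about slope and baseline, and merging could hide that behind one convincing P value.

Start with each cohort's survival curves and Cox hazard ratio. Then, using mice alive at first dosing and counting time from that day, run this flexsurv call on each:

`flexsurvreg(Surv(t, event) ~ drug, anc = list(shape = ~drug), data = d, dist = "gompertz")`

The drug coefficient on shape is the slope effect, Δb, and the one on rate is the baseline effect, Δlog(a). Calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and its counterpart for baseline. Inspect the estimates too, since wide intervals can conceal disagreement. A flatter slope paired with a higher baseline suggests that the parameters are compensating, perhaps for early treated deaths.

Label the drug only if both cohorts show an effect of similar direction and size. Calling the other parameter unchanged takes narrow intervals around zero. Otherwise, report longer survival with an unresolved split, however significant either cohort looks. Little is known about how common such disagreement is, and with building and chow both changed, you could not distinguish real dependence on conditions from a fitting artifact.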